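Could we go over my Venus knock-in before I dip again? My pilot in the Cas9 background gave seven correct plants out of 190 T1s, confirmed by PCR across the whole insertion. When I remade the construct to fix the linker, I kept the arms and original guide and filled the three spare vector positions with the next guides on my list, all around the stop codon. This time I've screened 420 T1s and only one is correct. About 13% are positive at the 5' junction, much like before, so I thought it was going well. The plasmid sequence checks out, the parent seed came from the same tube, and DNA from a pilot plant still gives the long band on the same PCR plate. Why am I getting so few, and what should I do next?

The three added guides are the likeliest cause. When one guide already works well, extra cassettes, even identical ones, may add no cutting and can lower precise knock-ins severalfold, possibly by competing for Cas9 or obstructing repair. The 5' junction rate hides this because it also counts one-sided insertions. Your controls argue against the seed or PCR.

For the next dip, use the corrected linker with one cassette of the original guide. At your pilot rate of 3.7%, 200 T1s should give about seven correct plants. Extra guides have mixed effects and can help where targeting is poor, so check by dipping the four-guide version alongside. Screen both junctions first, but judge each construct by the long PCR, with primers outside both arms. If yield stays low, dip the pilot construct again to compare.

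Your donor was presumably protected against the original guide only, so the others may also cut its arms and the finished knock-in. Map all four guides onto the donor and expected allele today, looking for intact targets with PAMs. Then run the 3' junction PCR on a dozen or so 5' positives and sequence the products. Indels at the new guide sites would confirm cutting. Missing junctions would fit too, though one-sided repair also causes those. I'd go back to one guide even if the new ones don't match the donor.

Keep your one correct plant, but sequence the whole insertion and recheck T2s that have lost the guide T-DNA, because it could still be recut.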